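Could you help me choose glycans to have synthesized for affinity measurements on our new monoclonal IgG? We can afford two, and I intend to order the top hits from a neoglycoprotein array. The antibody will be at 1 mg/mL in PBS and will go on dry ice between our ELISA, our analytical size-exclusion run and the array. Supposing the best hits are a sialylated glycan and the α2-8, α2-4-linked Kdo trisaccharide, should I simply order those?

The detail that catches my eye is the refreezing in PBS before the array. That treatment gives IgG false hits that increase cycle by cycle, and your Kdo trisaccharide is one of the spots affected. Passing analytical size exclusion would not make it a real ligand.

1. Start with fresh antibody cleaned by preparative size exclusion. Measure its concentration and keep some in the refrigerator for the array.
2. Bring the stock to 0.2 M trehalose, using 50 µL of 1 M solution per 200 µL of antibody, to reduce freezing artifacts. Multiply the concentration by 0.8 and freeze a separate tube for each assay at −80 °C.
3. Array the refrigerated portion beside portions frozen with and without trehalose, matching your planned thaws and including a protein-specific control. Look at dinitrophenylated albumin and at whether the other Kdo structures bind.
4. If Kdo binding appears only after freezing, drop it. If it is there beforehand but ignores close relatives, repurify and retest before deciding.

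Spend the synthesis budget on the two best hits that hold up with clean, unfrozen antibody.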